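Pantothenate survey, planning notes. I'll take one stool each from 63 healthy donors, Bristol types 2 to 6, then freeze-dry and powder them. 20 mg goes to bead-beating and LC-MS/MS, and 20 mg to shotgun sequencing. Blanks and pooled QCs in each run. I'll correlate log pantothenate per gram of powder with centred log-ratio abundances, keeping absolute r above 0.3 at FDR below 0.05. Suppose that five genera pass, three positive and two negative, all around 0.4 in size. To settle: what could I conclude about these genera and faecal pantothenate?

My readout is the pantothenate ion signal from a fixed mass of dry stool. After bead-beating, that includes vitamin released from bacterial cells as well as whatever was outside them, whether dietary or microbial. So I'm measuring total extractable free pantothenate, which says little about how much the host could absorb.

What would I see if no genus had any relationship with it? In wet stool, water could manufacture correlations, because consistency tracks community composition and also dilutes metabolites. Across Bristol types 2 to 6, solids might vary roughly two- to threefold, which would be enough to matter. But I'm weighing freeze-dried powder, so that dilution is removed. Ion suppression could also imitate a concentration difference, and pooled QCs wouldn't reveal differences between donors. It would have to be both substantial and aligned with particular genera, which seems unlikely for a readily measured, chromatographically separated analyte. A labelled internal standard would cover it. Without a real association, I would usually expect nothing to pass.

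Diet and transit time could still influence both the genera and the vitamin. That is plausible at this effect size, and adjusting for Bristol type would be informative, but it would help explain a real association without making the measurement false.

I could conclude that, in these healthy donors, three genera are moderately associated with more pantothenate per gram of dry faeces and two with less, with abundance expressed relative to the community's geometric mean. An r of 0.4 represents about 16% of the variance, with a rough 95% interval for r of 0.17 to 0.59, and selected hits tend to be somewhat overstated. These are reasonable candidates for follow-up, though calling them producers or consumers would take culture or tracer evidence.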